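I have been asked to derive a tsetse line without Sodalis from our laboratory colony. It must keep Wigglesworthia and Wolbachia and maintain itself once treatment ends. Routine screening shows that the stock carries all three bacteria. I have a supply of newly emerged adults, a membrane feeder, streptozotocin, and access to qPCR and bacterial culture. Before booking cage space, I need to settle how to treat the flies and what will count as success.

What stands out is that the treated females must also be my breeders. Streptozotocin at 2.5–20 µg per ml of blood causes ovarian atrophy, and deposition ceases after the first gonotrophic cycle. Wigglesworthia density is unaffected, which points to direct toxicity. If I chose a dose merely because it spared that symbiont, I could get reassuring assays from sterile flies. I therefore need gentle, uninterrupted exposure, with success judged in the progeny.

First, I will put 0.5 µg/ml into every blood meal from emergence, feeding roughly every 48 hours. Injection alone removes only about half the Sodalis and is unnecessary when the drug is fed.

Second, I will mate the females at three to four days old and keep dosing them as they reproduce.

Third, I will divide larvae deposited by surviving females in each cycle and compare with untreated cages. This must run through at least cycle two, since a normal first deposition can precede sterility. If deposition stops, I will dissect ovaries and measure Wigglesworthia to help separate toxicity from symbiont loss.

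Fourth, I will save all pupae, labelled by cycle, and let screening identify the founders. The earliest could be the only ones I get.

Fifth, I will test offspring for Sodalis by microaerophilic culture and qPCR for the single-copy exochitinase gene, with untreated flies as positive controls. For Wigglesworthia and Wolbachia, I will divide symbiont genome copies by host genome copies and compare with age-matched controls.

Finally, I will intercross cleared offspring on plain blood, confirm clearance in their progeny, and retest every two weeks.

These doses come from one Glossina morsitans morsitans colony on defibrinated horse blood, and the minimum effective dose and exact toxic threshold are unknown. If our species or blood differs, I will pilot closely around 0.5 µg/ml, take the lowest dose giving clearance with sustained fecundity, and size cages from that yield.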